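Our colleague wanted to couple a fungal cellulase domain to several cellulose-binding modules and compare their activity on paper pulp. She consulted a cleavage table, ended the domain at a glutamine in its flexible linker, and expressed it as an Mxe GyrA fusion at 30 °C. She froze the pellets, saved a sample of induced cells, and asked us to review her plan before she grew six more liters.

Picking the residue from a table is customary, but easy cleavage does not guarantee usable thioester. At her growth temperature, Gln, Lys and Arg junctions may lose close to half their material to hydrolysis in the bacteria. There is also a weaker indication that Gln thioesters ligate poorly.

We recommend moving the boundary to a linker glycine, or replacing the glutamine if tolerated, and retaining her present clone as the backup. A Gly fusion can reach harvest about nine-tenths intact or better. It can also give ample fragment when treated with 200 mM MESNA in strongly buffered HEPES, pH 7.4, at room temperature for at least 12 hours.

Glycine has not worked equally well for everyone, and its support comes from few flexible GyrA junctions. She should therefore express both clones for six hours at 25 °C and run thiol-free gels. Using intensity divided by molecular mass, free intein's share of the combined intein and fusion signal gives the loss. She should then compare ligations at matched concentrations, ideally near 1 mM, and check cellulase activity before scaling up.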